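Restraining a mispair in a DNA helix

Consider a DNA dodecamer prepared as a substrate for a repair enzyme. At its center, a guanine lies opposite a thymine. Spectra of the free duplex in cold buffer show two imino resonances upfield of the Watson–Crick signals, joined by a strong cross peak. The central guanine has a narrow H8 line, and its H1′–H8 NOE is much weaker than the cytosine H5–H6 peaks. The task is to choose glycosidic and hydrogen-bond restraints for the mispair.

The identity of the partner base determines how directly these observations can be read. When two guanines face each other, they often alternate between syn–anti and anti–syn arrangements. The resulting broadening can conceal a syn NOE, so weak intensity is poor evidence for anti. This guanine faces thymine, with which it forms an anti–anti wobble, and its narrow line gives no hint of such exchange. The standard interpretation therefore applies.

First, integrate the H1′–H8 peak at a short mixing time and calibrate it against cytosine H5–H6. Because intensity varies as r⁻⁶, the anti distance of about 3.7 Å gives roughly a tenth of the reference intensity, whereas a syn distance would nearly match it. Restrain the guanine to the anti range, and assess thymine in the same way using H6.

Next, connect the guanine imino to thymine O2 and the thymine imino to guanine O6. Carbonyl acceptors account for both upfield shifts, and the closeness of the two protons accounts for their cross peak. Finally, refine one conformation and examine the violations as usual.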